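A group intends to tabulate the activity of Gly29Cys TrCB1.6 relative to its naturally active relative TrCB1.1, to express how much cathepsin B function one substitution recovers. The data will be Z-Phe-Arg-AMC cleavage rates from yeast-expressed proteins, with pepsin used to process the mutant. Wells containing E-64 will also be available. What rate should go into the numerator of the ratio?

Begin with the sources of fluorescence. Let B be background cleavage and A(t) the restored enzyme's rate after standing for time t. The mutant preparation gives

M(t) = B + A(t).

If a fraction f survives E-64, an inhibited well gives

I(t) = B + fA(t).

The customary subtraction therefore yields M − I = (1 − f)A, which equals A only when inhibition is complete. That works for TrCB1.1. For restored TrCB1.6, f is about one third at 100 µM E-64, so the subtraction discards about a third of the real activity.

B must come from elsewhere. The glycine parent lacks endopeptidase activity, so after identical processing its rate P estimates B. Provided that it and a pepsin-only mock stay at background,

A(t) = M(t) − P.

Next fix t, because the mutant is unstable. Activate with immobilized pepsin at 1 U per 3.3 µg protein, pH 4 and room temperature. Find the peak by sampling within the first five minutes, stopping with 10 µM pepstatin A. If held aliquots lose activity, first try eliminating the wait. Measure 70 nM enzyme with 25 µM substrate and 2 mM DTT for 30 minutes, scanning around pH 6, and take initial slopes.

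Obtain f separately by preincubating 30 nM enzyme with 0.01 to 100 µM E-64 for 15 minutes. With every term measured at that enzyme concentration,

f = (I − P)/(M − P).

A(t) cancels only if the vehicle wells wait equally long.

Finally, check the surviving term for other protease classes. With E-64 present, pretreat mutant and parent with either iodoacetamide in excess over DTT or a serine, metallo and aspartic inhibitor mix verified to spare active cathepsin B. If the mix inhibits, neither inhibits or the parent is active, purify a new batch. If only iodoacetamide inhibits, use the full M − P as the numerator and list f separately.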